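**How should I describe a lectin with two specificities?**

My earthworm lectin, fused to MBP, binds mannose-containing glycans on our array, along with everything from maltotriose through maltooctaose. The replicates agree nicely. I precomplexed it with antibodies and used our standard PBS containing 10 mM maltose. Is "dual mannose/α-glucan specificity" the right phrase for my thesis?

**Best answer:** Hold off, because maltose-binding protein (MBP) itself can stay on those maltodextrins despite 10 mM maltose. It prefers them to your competitor.

Rerun with maltotriose, which it binds about six times more tightly: 10 mM for a 15-minute preincubation and the binding step, then 1 mM in each wash. Support for this recipe is only qualitative, so confirm that it blanks a matched MBP-only control, and report the reproducible hits absent from that control.

Maltotriose might block the lectin too, so settling the α-glucan question requires an MBP-free construct.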